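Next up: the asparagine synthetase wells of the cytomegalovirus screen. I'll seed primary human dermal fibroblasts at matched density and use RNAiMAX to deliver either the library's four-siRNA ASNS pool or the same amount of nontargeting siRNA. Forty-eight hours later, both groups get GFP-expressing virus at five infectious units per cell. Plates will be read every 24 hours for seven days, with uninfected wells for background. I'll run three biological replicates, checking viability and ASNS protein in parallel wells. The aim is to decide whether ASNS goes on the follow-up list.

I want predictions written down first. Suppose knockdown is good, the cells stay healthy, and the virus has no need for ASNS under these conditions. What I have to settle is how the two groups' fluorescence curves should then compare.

Well fluorescence reflects how many cells are infected and how much GFP each has accumulated. At five infectious units per cell, Poisson statistics put initial infection at about 99%, so the curve mainly follows one roughly synchronous round. GFP comes first from incoming genomes, then builds as viral DNA replicates, and eventually levels off as the cells deteriorate.

For the curves to differ, something must change cell number, entry or expression per cell. Seeding density, lipid, total siRNA and inoculum are matched, so general effects of transfection fall on both groups. Could losing ASNS leave too little asparagine to make GFP, even though the virus doesn't need the enzyme? GFP and viral proteins draw on the same amino acid pool, and the virus requires a great deal of protein synthesis. A shortage that noticeably dimmed GFP while sparing both viral replication and cell health is unlikely. An off-target effect is possible with any pool, but nothing here gives a reason to predict one.

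The prediction is therefore that the background-subtracted curves will overlap within replicate variation, with the same onset, rise and plateau. The ratio of ASNS to nontargeting signal should stay near 1 for all seven days. It will be noisiest at the first reading, when signal is closest to background, so a small gap there would mean little.

If that is the result, with ASNS protein depleted and viability normal, ASNS stays off the follow-up list for these culture conditions. A sustained separation, reproduced across the three replicates in healthy cells, would contradict the prediction and earn it a place.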